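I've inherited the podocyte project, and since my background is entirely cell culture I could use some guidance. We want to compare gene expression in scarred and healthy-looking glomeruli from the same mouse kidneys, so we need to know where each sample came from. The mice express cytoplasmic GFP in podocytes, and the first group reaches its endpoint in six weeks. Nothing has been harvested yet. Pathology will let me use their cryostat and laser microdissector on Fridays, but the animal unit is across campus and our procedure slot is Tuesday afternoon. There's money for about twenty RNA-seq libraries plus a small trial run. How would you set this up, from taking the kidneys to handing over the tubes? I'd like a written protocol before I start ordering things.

I'd freeze the kidneys unfixed on Tuesday and capture whole glomeruli by morphology on Fridays. Cytoplasmic GFP leaks from unfixed sections, and scarred glomeruli lose podocytes, so it is an unreliable guide. Twenty libraries gives you ten mice, each providing one scarred and one healthy-looking pool.

Take dry ice, isopentane, OCT and labelled moulds to the animal unit. Within five minutes of death, cut the kidneys into 3 mm slices, embed and freeze in chilled isopentane. Transport on dry ice and store at −80 °C. Fix one slice in formalin for PAS staining.

On Friday, cut 8 to 10 µm sections at about −20 °C onto membrane slides, keeping them frozen. Save adjacent sections for PAS, and agree scarring criteria with a pathologist. Using RNase-free solutions, take one slide at a time through cold 70% ethanol for one minute, 1% cresyl violet in ethanol for 30 seconds, then 70%, 95% and two 100% ethanols for 30 seconds each. Air dry and capture within about 30 minutes.

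Start with 50 to 100 glomerular profiles per pool, matching cortical depth and collecting both categories in the same session. Photograph and number each, recording mouse, section and tube. Lyse each slide's captures promptly in RLT buffer with mercaptoethanol and freeze. Pool and extract with RNeasy Micro, including DNase, eluting in 14 µl. Check on a Bioanalyzer Pico chip, aiming for RIN 7 or above, and hand over on dry ice for one batch of low-input libraries.

Before ordering, ask Pathology which slides and caps fit, and get the provider's input requirements. By week three, run the trial on a spare kidney, ideally diseased, to establish yield and capture time. If scars are hard to recognise, map them from the adjacent PAS section. If RNA is fragmented, use random-primed libraries. Also count WT1-positive nuclei on neighbouring sections, because podocyte loss can masquerade as reduced podocyte gene expression.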